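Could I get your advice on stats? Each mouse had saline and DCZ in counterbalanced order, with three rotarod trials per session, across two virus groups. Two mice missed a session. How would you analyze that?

I'd fit a linear mixed model to latency to fall, which lets you keep the two incomplete mice, provided they missed sessions for reasons unrelated to drug or performance.

- In R with lmerTest, use latency ~ virus * drug + trial + session + (1 | mouse) + (1 | mouse:session), with trial as a factor. Session accounts for practice, and the random effects handle repeated trials.
- Your key test is the virus by drug interaction. Follow it with DCZ versus saline within each group using emmeans, reporting confidence intervals.
- Check residuals and rerun without those two mice. If many trials hit the time limit, use a censored model.

Averaging trials and using Prism's mixed-effects analysis is a reasonable simpler option. Either way, plot each mouse's paired means.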